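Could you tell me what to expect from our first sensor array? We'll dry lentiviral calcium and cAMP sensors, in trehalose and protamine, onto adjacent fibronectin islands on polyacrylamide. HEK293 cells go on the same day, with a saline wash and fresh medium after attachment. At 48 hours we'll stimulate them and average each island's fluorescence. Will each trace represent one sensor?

Not necessarily, once you consider that you exchange liquid over freshly attached material. Reversible attachments hold under some conditions and fail under others, and what escapes can remain active. An enzyme tethered to zeolite grains by a peptide withstands routine washing, yet without enough crosslinking it emerges, still working, in a releasing solution.

On your array, the routine wash may itself be enough to move vector or the cells carrying it, though this explanation hasn't been tested. You could get blended traces, and credit a calcium response to cAMP.

With HEK293 cells, rinsing before seeding or after attachment can raise contamination between islands, and unrinsed arrays show little. The evidence is qualitative, so I can't give you a percentage. Seed onto the dry print at about 40% confluence, keep it still for 30 minutes at room temperature, then put it in the incubator without touching the medium. At imaging, check that cells within each island respond together.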